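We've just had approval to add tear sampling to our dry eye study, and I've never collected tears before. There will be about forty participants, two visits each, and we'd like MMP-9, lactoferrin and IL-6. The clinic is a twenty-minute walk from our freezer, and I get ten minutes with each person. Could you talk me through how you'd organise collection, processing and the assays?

I'd use Schirmer strips without anaesthetic, freeze them dry and extract them in batches. They're easy to learn, work in most dry eyes and give you a clinical measurement too. Glass microcapillaries give cleaner tears with less reflex dilution, but collection can take your whole ten minutes, so choose them only if you need basal tears and have a practised operator.

At the clinic:

- Sample before any dye or other eye tests, at the same time of day for both visits. Ask for no drops for at least two hours and no contact lenses that day.
- Wearing gloves, hook a dye-free strip over the outer third of each lower lid and leave for five minutes with the eyes closed.
- Record the wetted length immediately, noting the time if a strip saturates early.
- Put each strip in a prelabelled low-binding tube on dry ice, then transfer to −80°C. Wet ice will do for a couple of hours if used consistently.

In the lab:

- Cut up each strip and shake it in 200 µL of cold PBS with 0.05% Tween 20 and protease inhibitors for two to three hours.
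- Spin the strip and liquid through a pierced tube nested in a larger one, at about 10,000 g for five minutes at 4°C. Freeze single-use aliquots.
- Measure IL-6 by a high-sensitivity bead or electrochemiluminescence assay, giving it priority for volume. MMP-9 can be run by ELISA or multiplex, but check whether the kit measures total or active enzyme.
- Run lactoferrin separately by ELISA, as tears contain roughly 1 to 2 mg/mL and extracts need substantial further dilution.

Keep each person's visits on one plate, with a pooled control on every plate. Convert to tear concentrations by calibrating wetted length against known volumes.

Before recruiting, try five volunteers, including some with dry eye, to check dilutions and spike recovery from strips. If IL-6 is borderline, pool both eyes into one extraction volume throughout.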